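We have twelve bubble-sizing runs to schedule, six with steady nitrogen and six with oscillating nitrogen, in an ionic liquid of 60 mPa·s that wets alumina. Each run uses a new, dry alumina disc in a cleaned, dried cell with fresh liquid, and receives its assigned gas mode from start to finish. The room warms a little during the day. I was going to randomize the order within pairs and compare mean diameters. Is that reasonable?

Yes, go ahead with randomized pairs. Order becomes a problem when a diffuser that has experienced oscillation in a viscous, wetting liquid is then used for a steady measurement. Liquid drawn into its pores probably keeps the bubbles small, which makes the oscillator look less effective. Each of your runs has its own new, dry disc and only one mode, so no steady measurement can inherit that history.

Form six pairs of consecutive runs and toss a coin to decide which mode leads in each. Allocate discs at random too. This protects against both the warming room and differences among discs. Log the liquid temperature, match mean gas flow at the outlet, and apply the same settling criterion before every recording.

Calculate one number-mean diameter per run, then the steady minus oscillatory difference in each pair. Report the average difference with a paired t confidence interval on five degrees of freedom. You can also express it as a fraction of the steady mean. Count runs, rather than individual bubbles, as your replicates.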